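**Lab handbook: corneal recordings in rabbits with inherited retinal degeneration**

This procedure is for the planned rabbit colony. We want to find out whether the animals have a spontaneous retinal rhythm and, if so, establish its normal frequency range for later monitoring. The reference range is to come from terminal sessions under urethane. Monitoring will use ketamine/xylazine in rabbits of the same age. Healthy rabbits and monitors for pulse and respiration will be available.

1. **Pilot both anaesthetics before adopting a range.** In adult rd1 mice, another degeneration model, the corneal rhythm is near 7-8 Hz and about 1 Hz wide under urethane, but roughly 10-15 Hz and 5 Hz wide under ketamine/xylazine. Rabbits may or may not share this shift. If they do, a urethane range would make ordinary monitoring results look abnormal.
2. **Record a few age-matched affected rabbits and a healthy one under each drug.** Work in darkness, using rabbit doses agreed with the veterinarian. Matching prevents age from passing for a drug effect.
3. **Measure every peak alike.** Average five-second spectra and fit log power as a background plus Gaussian peaks, which gives both centre and width.
4. **Log pulse and respiration.** Peaks that follow them are artefacts, and peaks shared with healthy rabbits are not specific to the disease.
5. **Choose the reference.** If the drugs agree, use the more stable recordings. Otherwise, keep the datasets apart and build the monitoring range under ketamine/xylazine.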